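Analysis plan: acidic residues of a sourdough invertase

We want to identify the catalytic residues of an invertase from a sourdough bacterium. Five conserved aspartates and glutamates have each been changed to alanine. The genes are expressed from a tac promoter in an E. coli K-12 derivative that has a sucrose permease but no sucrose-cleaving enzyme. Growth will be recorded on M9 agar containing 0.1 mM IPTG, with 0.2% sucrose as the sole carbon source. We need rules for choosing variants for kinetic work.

Sucrose is the sole carbon source, so the cell's carbon and energy supply must pass through this invertase. Induction tends to hide catalytic defects when cells need only traces of a product, as with biotin, because an overproduced, crippled enzyme can meet that demand. Such assays should be scored at the lowest expression that lets the wild type complement. Here growth requires high flux, and a trace of activity will not sustain normal colonies. Withholding inducer might simply starve cells carrying a sound enzyme. We will therefore score the induced plates in the usual way.

1. We will streak the five variants, the wild type, and the empty vector on the sucrose medium with IPTG and antibiotic, using three independent transformants of each.
2. We will streak the same clones on matching plates with 0.2% glycerol in place of sucrose, to confirm that they are viable and tolerate expression.
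3. We will incubate the plates together and photograph them daily. A run will be accepted when the wild type forms clear colonies on sucrose and the empty vector does not.
4. Variants that grow on glycerol but poorly or not at all on sucrose will become catalytic candidates. Those resembling the wild type on sucrose will be classed as probably retaining their catalytic residues. Any that fail on glycerol will be left unclassified until the cause is found.
5. We will examine soluble extracts for each candidate protein, because poor expression or instability can also prevent growth.
6. We will purify the soluble candidates, check their folding, and measure sucrose hydrolysis beside the wild type at several enzyme concentrations, using rates from the linear range.

A residue will be reported as important for catalysis when its replacement impairs growth on sucrose and sharply reduces the activity of a folded protein. Assigning its exact chemical role will require structural or mechanistic evidence.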